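An MRI researcher would assume that a uniformly coloured patch on a fibre map is a clean place to measure water movement along brain vessels. But I read that colour shows only the dominant fibres, and hidden crossing ones raise the index.

Protein interaction predictors can likewise shine by guessing that proteins bind themselves, which is true far more often than other pairings, while discovering hardly any partners. Both numbers reward something besides their advertised subject.

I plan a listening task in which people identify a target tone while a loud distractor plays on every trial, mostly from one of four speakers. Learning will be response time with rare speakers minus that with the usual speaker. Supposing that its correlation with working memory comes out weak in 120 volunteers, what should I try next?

I would be scoring a benefit that depends on the size of the original nuisance, which flatters whoever suffers most. Attentional capture is my crossing fibre or self-pair. If people with good memories are captured less, their smaller scores could conceal better learning. For sound, that is only my suspicion.

Visual suppression scores do partly measure capture, and I can't mask it out like a patch of image. So I'll add distractor-absent trials, calculate capture as rare-speaker minus absent response time using separate rare-speaker trials, and partial it out. I'll also recompute split-half reliability without bivariate outliers, since a few listeners could supply most of it. If it falls near zero, I'll call the weak correlation uninformative.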